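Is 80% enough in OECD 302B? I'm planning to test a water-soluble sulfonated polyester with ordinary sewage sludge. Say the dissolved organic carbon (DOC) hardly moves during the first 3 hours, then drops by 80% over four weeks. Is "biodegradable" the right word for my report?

A DOC drop arises whenever carbon leaves solution, oxidized or not, and the 3-hour adsorption check misses anything that happens later. In activated sludge, a soluble sulfonated polyester can pass that check and exceed 70% removal with only about a third biodegraded.

Measure oxygen uptake and DOC in the same set of sealed pressure-sensor bottles, with NaOH traps and ample headspace oxygen. Subtract blank uptake and divide by theoretical oxygen demand. Write "biodegradable" if that reaches 60%. With only your DOC figure, write "80% removal".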